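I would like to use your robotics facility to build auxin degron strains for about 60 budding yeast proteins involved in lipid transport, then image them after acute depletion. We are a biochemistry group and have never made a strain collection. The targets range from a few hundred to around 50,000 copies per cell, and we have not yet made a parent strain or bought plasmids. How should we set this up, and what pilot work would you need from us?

Start with one validated parent strain and a pilot of about six targets before putting all 60 on the robot. Allow roughly two months for the pilot and another two or three for the collection.

1. Build the parent. I'd use BY4741 with integrated OsTIR1(F74G), which responds to 5-Ph-IAA with little basal degradation. The moderate ADH1 promoter should supply enough TIR1 even for your most abundant targets. Avoid the very strong TDH3 (GPD) promoter, which can increase basal degradation and leave more of some targets after treatment. The best level for scarce targets is less certain, so compare ADH1 with the weaker RNR1 promoter in the pilot. Addgene and NBRP Yeast are good plasmid sources. Add any shared imaging reporter now.

2. Choose one cassette. Either mIAA7 or AID* with 3xFLAG and a drug marker, amplified with 45 to 50 bases of homology, leaves your fluorescence channels free. Add mNeonGreen if you need localisation, though the scarcest targets will be hard to see.

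3. Review every terminus. The degron must face the cytosol or nucleus, so fully luminal proteins need another approach, such as promoter shutoff. Tail-anchored and prenylated proteins need N-terminal tags, ideally under their own promoters.

4. Run the pilot. Span your abundance range, including an integral membrane protein, an essential protein and one with a known imaging phenotype. Blot two clones each at 0, 15, 30, 60 and 120 minutes after adding 1 µM 5-Ph-IAA (or 0.5 µM of the more potent 5-adamantyl-IAA), with DMSO and no-TIR1 controls. Aim for 90% loss within 30 to 60 minutes and normal untreated growth. For slow targets, try 5 µM or the other terminus.

5. Rehearse the imaging. Use log-phase cells in low-fluorescence medium on concanavalin A-coated glass-bottom plates, keeping inositol and choline constant because both alter lipid metabolism.

6. Scale up. At this size, direct transformation in 96-well format is simplest. Keep two PCR-verified clones per target and freeze duplicate plates. If you want many reporters, choose an SGA-compatible parent at the outset so they can be crossed in.

Before booking, please send us the pilot blots, growth curves and images, plus a target list giving abundance, topology, essentiality and paralogues. Redundant families such as the Osh proteins may need several members removed to show a phenotype.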